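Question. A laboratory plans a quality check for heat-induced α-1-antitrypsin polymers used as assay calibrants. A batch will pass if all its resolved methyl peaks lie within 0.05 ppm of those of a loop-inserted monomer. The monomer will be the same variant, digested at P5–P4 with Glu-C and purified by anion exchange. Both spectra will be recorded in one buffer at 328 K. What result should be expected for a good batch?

Model answer. The test defines correctness by a substitute that is manufactured differently from the product. Such a test measures the substitute's departures as faithfully as the product's. When the method is sensitive enough to see them, sound material fails, and it fails in the same way each time.

In this case the substitute has lost the last four residues of its inserted strand, because Glu-C cuts upstream of the canonical bond. Polymer subunits retain them. Methyl groups around the base of sheet A consequently have different surroundings, and two clusters of peaks differ by up to about 0.3 ppm. A good batch should match over most of the spectrum but exceed the tolerance in these clusters. The laboratory would discard usable polymer, and might alter a production method that was working.

The standard should instead be cleaved at P1–P1′ with chymotrypsin, which gives a complete strand and an almost exact overlay with heat-induced polymer. Mix bovine chymotrypsin and antitrypsin at a molar ratio near 1:1.5, leave overnight at 37 °C, and add serine protease inhibitors. Separate by anion exchange, pooling fractions that SDS-PAGE shows to be free of complex and intact monomer. Start with ample protein, since much becomes covalent complex, and set the acceptance limits against the purified product.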